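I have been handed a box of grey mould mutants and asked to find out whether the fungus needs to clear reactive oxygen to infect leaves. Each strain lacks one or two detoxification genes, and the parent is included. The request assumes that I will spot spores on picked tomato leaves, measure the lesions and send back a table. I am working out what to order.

What would a normal lesion tell me? Very little, because detached tomato can cover up exactly these defects. I would probably clear ap1, which is actually impaired on most hosts tested. Arabidopsis alone would miss that one too, so I need a panel.

I will order bean, Nicotiana benthamiana and Arabidopsis, keep their leaves attached, and infect them alongside tomato with all strains at once. That means five plants each, three runs and at least three spots per plant and strain. Spores stay ungerminated so they do not acquire extra tolerance.

My table needs lesion frequency, plus area minus droplet divided by the parent's mean for that host and run. I will test strain × host alongside both main effects, allowing for plant and run.

Smaller lesions still would not implicate the burst. After checking unstressed fitness and independent transformants, I need Arabidopsis defective in RBOHD activation. My statistic is mutant/parent there over mutant/parent on normal plants, with an interval. Above one suggests selective rescue, probably incomplete.

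Species and detachment are confounded in the sparse evidence, so I will include attached tomato.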